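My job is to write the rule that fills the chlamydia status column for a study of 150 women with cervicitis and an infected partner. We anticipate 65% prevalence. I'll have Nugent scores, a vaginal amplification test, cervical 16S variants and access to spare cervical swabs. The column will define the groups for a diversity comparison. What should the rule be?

Copying the most sensitive test is tempting, but I'd be turning a statement about one swab into a statement about a person. The two can disagree, probably through low burden or sampling site, and a negative is least trustworthy when infection was likely beforehand. At 95% clinical sensitivity, about one in twelve of my negatives would be infected, pulling the groups together.

What little evidence exists says that chlamydial reads in test-negative women from cohorts like this are mostly missed infections, so I mustn't write them off as cross-talk. A positive diagnostic will mean infected, with or without reads. After checking that our database can name C. trachomatis, I'll mark negatives with reads as pending. Their spare swabs get separate extraction and replicate specific qPCR, beside blanks and women negative by both methods. Confirmed cases become infected, with the clinic's label preserved in a second column.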